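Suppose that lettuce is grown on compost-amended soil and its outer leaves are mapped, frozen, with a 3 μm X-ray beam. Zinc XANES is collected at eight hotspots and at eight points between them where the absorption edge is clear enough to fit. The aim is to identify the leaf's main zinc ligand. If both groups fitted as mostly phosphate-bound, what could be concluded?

The second group is meant to confirm the first, yet both depend on a strong local signal. When two observations rest on one requirement, whatever it excludes is missing from both. Videos of airway cilia have a comparable weakness: beat frequency and moving area can both look respectable in largely dead tissue, possibly because drifting debris supplies the flicker from which both are calculated.

Here the excluded material is tissue too dilute to fit. Spread over most of the leaf, it could hold most of the zinc, and the result would lean toward whichever form accompanies high loading. If the sampled intensities held 30% of the zinc, and 80% of that were phosphate-bound, the whole-leaf share could be anywhere from 24% to 94%. Whether lettuce really has a different dilute form needs testing.

We could therefore conclude only that phosphate dominates at the measured locations. Clean points between hotspots may be moderately enriched, and cannot speak for the dilute pool. Place each on the map's intensity histogram, allowing for thickness, and report its loading. To go further, measure bulk XANES on matched frozen leaves, fit it with the same standards and energy calibration, and compare it with the hotspots. Name the leaf's main ligand from the bulk fit.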